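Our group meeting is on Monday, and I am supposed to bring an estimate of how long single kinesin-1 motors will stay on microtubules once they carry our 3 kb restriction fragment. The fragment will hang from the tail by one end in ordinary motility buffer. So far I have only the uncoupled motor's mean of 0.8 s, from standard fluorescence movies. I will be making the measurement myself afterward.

My estimate is 1.1-1.2 s. Drag alone would suggest no change, but the slowly diffusing fragment keeps a detached motor near the microtubule, where it probably rebinds too quickly for me to notice. With τ_cargo = τ_bare/(1 − p), rescuing just one escape in three lengthens runs by half. That figure is tentative, so I will image for a possible doubling, label the fragment separately, and compare loaded with unloaded motors in the same movie. I would not expect this gain from a taut, anchored tether, where detachments show up as backward slips.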